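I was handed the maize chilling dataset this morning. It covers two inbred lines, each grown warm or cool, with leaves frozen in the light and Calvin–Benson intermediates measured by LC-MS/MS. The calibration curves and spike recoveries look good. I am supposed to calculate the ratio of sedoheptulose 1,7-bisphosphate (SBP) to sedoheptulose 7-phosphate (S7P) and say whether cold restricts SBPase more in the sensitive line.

A quick division could overstate the restriction severalfold. Most apparent SBP in maize can stay unlabelled in ¹³CO₂, being either inactive or a lookalike, and good recoveries exclude neither. I can't assume the bias cancels between groups.

I'll label each line at each temperature for up to an hour, read the unlabelled fraction m₀ at the plateau, and multiply each metabolite by its own 1 − m₀, assuming that active pools turn over fully. I'll report raw and corrected ratios. Meanwhile, I'll trust only patterns that persist without SBP.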